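A kinetic assay of KPC-2 is meant to tell us how efficiently this enzyme breaks down an antibiotic. The customary phosphate buffer competes with the antibiotic, probably for its binding pocket. Efficiency therefore reads low, although the curves fit beautifully.

Mass spectrometrists meet something similar when they watch enzymes build iron-sulfur clusters. Their usual ammonium acetate gives clean spectra but slows the assembly, possibly by competing for iron or for an enzyme site. Ammonium formate interferes less.

In both cases, a plentiful ingredient chosen for support acts on the process itself, while the measurement looks healthy. Now try a prediction.

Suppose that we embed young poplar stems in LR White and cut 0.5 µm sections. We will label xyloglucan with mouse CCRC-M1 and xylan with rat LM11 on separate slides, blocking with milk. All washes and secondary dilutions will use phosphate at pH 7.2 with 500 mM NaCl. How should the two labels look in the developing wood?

The salt corresponds to the phosphate and the acetate, and antibody binding is the process exposed to it. A crisp CCRC image would offer the same false reassurance as a clean spectrum. We have no evidence of competition here, though. Salt probably just weakens binding, and we know which antibodies suffer only from limited experience in Arabidopsis, where LM and JIM antibodies can label inconsistently in this CCRC buffer. In poplar, I would suspect faint or patchy LM11, tempting us to underestimate xylan.

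So keep the phosphate, at 10 mM, and lower the NaCl to 100 mM for LM11's washes and secondary dilution. Leave CCRC-M1 at 500 mM. To settle the matter for poplar, label adjacent sections with LM11 at both concentrations, with identical exposures, known positive tissue and no-primary controls. If salt is limiting, specific signal should rise at 100 mM. Make that test before blaming either the anti-rat secondary or the wood.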